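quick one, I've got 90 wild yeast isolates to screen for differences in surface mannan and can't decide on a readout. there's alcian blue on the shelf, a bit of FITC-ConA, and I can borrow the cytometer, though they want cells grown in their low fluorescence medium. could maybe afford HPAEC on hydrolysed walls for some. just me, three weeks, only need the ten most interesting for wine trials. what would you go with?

I'd screen all 90 with alcian blue, then use ConA on a shortlist. Alcian blue is cheap and works in plates, though it mainly reports mannan phosphate charge rather than total mannan.

1. In week one, grow everything in deep wells for 48 hours at 25 °C, ideally in synthetic must, since walls change with medium and growth phase. Try a few isolates first and adjust the cell amount so that a typical one removes about half the dye.

2. Wash roughly one OD unit of cells in 0.02 M HCl and resuspend in 200 µL of 0.005 to 0.01% alcian blue in the same acid. Leave for 15 minutes, spin, and read the supernatant near 620 nm. Express dye removed per OD unit. Filter the dye fresh, and put dye-only wells and a commercial wine strain on every plate.

3. In week two, repeat from independent cultures and keep about 20 that rank consistently, including both extremes and a few from the middle.

4. In week three, stain those with FITC-ConA, starting around 25 µg/mL in buffer containing calcium and manganese. This adds a readout of accessible mannose. Ask whether the cytometer's owners will accept cells grown in must and washed twice, with unstained controls. If not, use a fluorescence plate reader, or use their medium and repeat alcian blue on those same cultures, because changing medium could reshuffle your ranking.

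Pick ten that cover high, low and disagreeing results across the two stains. Note flocculation as you go, since clumps distort both OD and cytometry, and drop anything that ferments poorly in must.

If alcian blue barely separates the isolates, switch to ConA for all 90 in small volumes. I'd save HPAEC for the final ten, and only if you need wall mannose to glucose ratios. If the trials are about mouthfeel or haze, spend that money on mannoprotein released into the ferment, which surface staining won't reliably predict.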